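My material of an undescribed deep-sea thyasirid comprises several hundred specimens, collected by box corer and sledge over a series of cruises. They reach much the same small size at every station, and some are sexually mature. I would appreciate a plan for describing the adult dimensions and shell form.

Look first for bigger specimens in regional hauls that dug deeply and brought up plenty of sediment, including old collections. Your stations agree, but they share gear that could miss deep-burrowing, rare or clustered individuals, and mature bivalves may keep growing and changing form. Examine large shells labelled as other species, linking them to yours through prodissoconch characters or DNA. If those hauls show the same upper limit, you can call the species small with more confidence. Without such samples, give the observed maximum and ripe size separately, and state that full-grown size and form remain unconfirmed.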